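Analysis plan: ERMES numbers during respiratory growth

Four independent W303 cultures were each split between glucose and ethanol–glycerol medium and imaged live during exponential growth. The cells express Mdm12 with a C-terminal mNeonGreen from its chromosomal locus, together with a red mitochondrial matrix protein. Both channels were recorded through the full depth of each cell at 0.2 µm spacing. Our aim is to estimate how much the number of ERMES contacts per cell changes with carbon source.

Spots appear in these images where many copies of a tagged subunit gather in one place, so their meaning depends on which subunit carries the label. When ER-anchored Mmm1 is tagged at its C terminus, about one cell in four has clusters away from mitochondria with no detectable partners, and each cluster needs verification. This strain reports through Mdm12 and includes a mitochondrial channel. That concern does not apply, and standard counting can proceed on the existing images.

We will outline cells, detect spots in three dimensions with consistent settings, and count those overlapping or bordering the matrix signal in individual planes. For each culture, we will subtract the glucose mean from the ethanol–glycerol mean. The result will be the average of the four paired differences, with its 95% confidence interval.

As a rough guide, we expect five or six spots per cell in glucose and around nine in ethanol–glycerol. Conclusions will refer to ERMES contacts specifically, since this reporter does not show sites held by other tethers or measure lipid transfer.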